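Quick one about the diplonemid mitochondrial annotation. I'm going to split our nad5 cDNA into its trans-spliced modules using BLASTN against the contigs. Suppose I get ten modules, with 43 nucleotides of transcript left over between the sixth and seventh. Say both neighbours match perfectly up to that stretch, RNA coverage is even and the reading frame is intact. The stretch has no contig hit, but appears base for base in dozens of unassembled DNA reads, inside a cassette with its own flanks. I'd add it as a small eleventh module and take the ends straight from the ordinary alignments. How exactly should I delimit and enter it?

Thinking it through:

What does splitting a transcript by BLASTN rely on? Each piece must be in the searched sequences, be long enough to find, and match its DNA. Diplonemids can break all three conditions, so I'll check them against this stretch.

Could the 43 nucleotides come from editing? Appended uridines or clustered substitutions can leave a gap with no hit. But this sequence occurs base for base in DNA, so I don't need editing to explain it. Could it be several tiny modules? One continuous match inside its own cassette makes that very unlikely. Could it be a cDNA artefact? Even coverage, an intact frame and independent DNA support argue against that.

Why is there no contig, then? These chromosomes share long repeated regions, so an assembler can easily drop a short unique cassette. Dozens of reads with cassette flanks fit that better than a stray nuclear copy. The length is also plausible for a diplonemid module.

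Can I trust the alignment ends? A flanking base can match the next module by chance and shift a boundary slightly. That would show as an overlap between adjacent hits. Nothing you describe suggests one, and the final alignment will reveal it anyway.

I'm confident you can go ahead. Build a consensus of the supporting reads, including both flanks, and align the whole cDNA to it. If module six ends at transcript position p, enter p+1 through p+43 as module seven. Renumber the old seventh to tenth as eight to eleven. Should adjacent hits share a base or two, assign them once by your usual convention and note the ambiguity. Deposit the consensus as its own partial chromosome sequence, with the module's coordinates, strand and read support. Then list it seventh in the trans-spliced nad5 join, with no editing annotation.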